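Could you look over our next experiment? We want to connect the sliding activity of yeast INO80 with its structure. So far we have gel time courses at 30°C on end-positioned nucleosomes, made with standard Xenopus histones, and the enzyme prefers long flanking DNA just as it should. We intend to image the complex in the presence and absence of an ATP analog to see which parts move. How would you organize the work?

Change the histones first. On frog nucleosomes this enzyme runs around 45 times slower, and its structure can seem indifferent to the analog. It still prefers long flanks, so that behavior does not qualify your substrate.

1. Refold octamers with yeast H2A, H2B and H3. You need all three, but your Xenopus H4 can stay.
2. Put each octamer on the same DNA with an 80 bp flank, and assay 10 nM nucleosomes with 40 nM enzyme. Run both at 10°C, since at 30°C the yeast reaction will be nearly over in 15 seconds.
3. Obtain each rate constant k from y = p + (y0 − p)exp(−kt), where the remodeled fraction y rises from y0 to the plateau p.
4. Image the yeast substrate with and without ADP/BeFx. Classify the pooled particles, trace them to their samples, and compare nucleotide occupancy, lobe closure, unwrapping and Arp8 module density.
5. Retain good particles that lack the module, as they may be the activated ones.

Word your conclusion cautiously. Weak density only suggests mobility, and its connection to faster sliding is a correlation.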